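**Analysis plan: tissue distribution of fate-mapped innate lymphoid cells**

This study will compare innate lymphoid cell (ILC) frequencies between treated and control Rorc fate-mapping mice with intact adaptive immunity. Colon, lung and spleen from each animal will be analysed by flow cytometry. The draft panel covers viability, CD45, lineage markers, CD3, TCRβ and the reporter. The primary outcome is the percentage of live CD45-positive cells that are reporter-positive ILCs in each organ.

**Population definition.** CD5 will be added on a dedicated channel. We will gate live CD45-positive singlets that express the reporter and lack lineage markers, CD3 and TCRβ, then count only CD5-negative events as ILCs. The threshold will be set from a fluorescence-minus-one control and each sample's T cells.

**Rationale.** The far more numerous αβ T cells share the reporter and can lose surface CD3 and TCRβ together while retaining CD5. Leaving them in could inflate the outcome roughly twofold to fivefold. Because evidence for that range is sparse, contamination will be measured directly.

**Calculation.** For every animal and organ, corrected frequency will equal apparent frequency × (1 − f), where f is the CD5-positive fraction of the initial gate. Group comparisons will use corrected values.

**Verification.** Both CD5 fractions will be sorted for Trac and Trdc quantitative PCR, with αβ T cell, γδ T cell and non-T-cell references.

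**Reporting.** CD5 plots will accompany the results. Samples lacking this stain will be described by their markers and flagged as possibly containing many T cells.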